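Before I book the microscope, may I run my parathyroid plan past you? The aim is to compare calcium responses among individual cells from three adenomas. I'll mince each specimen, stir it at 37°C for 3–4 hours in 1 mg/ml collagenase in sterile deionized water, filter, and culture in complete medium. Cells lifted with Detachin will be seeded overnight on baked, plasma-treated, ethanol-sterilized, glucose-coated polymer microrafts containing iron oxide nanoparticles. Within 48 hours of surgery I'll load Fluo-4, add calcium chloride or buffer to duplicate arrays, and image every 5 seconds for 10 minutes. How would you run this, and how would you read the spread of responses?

Following the cells from specimen to trace, the largest loss comes at the digest. Collagenase at 1 mg/ml adds almost no osmolarity to deionized water, whereas cells need about 290 mOsm/kg. Exposed cells will swell and rupture within minutes, and 3–4 hours of stirring allows water to penetrate the minced pieces. Salt from the tissue won't compensate at ordinary digest volumes, and the enzyme also lacks added calcium. Any sheltered survivors will mostly remain in fragments on the filter, while nuclei and debris pass through. Culture could then favour a few hardy stromal cells. Your buffer arrays would share this damage, so they couldn't correct for it.

I also wondered whether the rafts might kill cells and distort the traces. However, the iron oxide is largely embedded in polymer and contact is brief, so this should be minor. Dead cells generally fail to retain Fluo-4, and a viability stain will identify them.

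Finally, brightness depends on dye loading, leakage and bleaching as well as calcium. Loading can readily vary severalfold, enough to mimic heterogeneity, so subtract local background, use ΔF/F0, and check drift against the buffer arrays.

As written, I expect too few healthy parathyroid cells for an interpretable spread, so change the digest before booking. If the water was meant only for an enzyme stock, specify that. Digest in HEPES-buffered HBSS or medium with about 1 mM calcium, stop once cells are released, and confirm viability. Equilibrate at about 0.5 mM calcium, record a minute of baseline, and step to 2–3 mM. Finish with ionomycin, then stain for PTH on the indexed rafts. Among viable, PTH-positive cells, compare responder fraction, amplitude and latency for each adenoma. Only then would variation beyond the buffer controls support differences in calcium responsiveness.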